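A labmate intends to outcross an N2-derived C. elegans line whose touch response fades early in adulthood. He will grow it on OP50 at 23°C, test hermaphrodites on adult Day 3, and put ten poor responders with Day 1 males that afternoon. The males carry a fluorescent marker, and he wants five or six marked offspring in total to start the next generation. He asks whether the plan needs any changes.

The thing to check in a cross like this is whether the mothers will still give enough offspring once their phenotype can be scored. Hermaphrodites use up their sperm as they age, and recovery can become limiting when a screen selects on Day 4 and needs many descendants. In that setting, an earlier pulse of FUdR is worth trying, since it raises the yield above that of mating alone.

His cross takes place on Day 3, however, and he needs only a handful of young from ten mothers. Ordinary mating produces progeny at that age, and his requirement is very small. Adding a drug, extra washes and a preliminary comparison would create work without solving any problem he has.

The rest of the design is sound. Young males supply fresh sperm, and their marker distinguishes cross progeny from any remaining self progeny. He should set up the matings on Day 3 as proposed, with no FUdR, and pick his marked offspring when they appear.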